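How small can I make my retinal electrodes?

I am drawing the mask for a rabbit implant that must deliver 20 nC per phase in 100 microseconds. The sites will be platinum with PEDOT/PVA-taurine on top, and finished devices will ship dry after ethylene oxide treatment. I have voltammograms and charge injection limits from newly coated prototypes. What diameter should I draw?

Sizing from those prototypes risks making the sites too small. Drying and ethylene oxide probably reduce the injection limit, even when storage capacity holds up. Evidence is slim, so measure your own loss.

Dry, sterilise, aerate and fully rehydrate the prototypes. Using balanced biphasic pulses with 100 microsecond phases, find the current where end-of-cathodic voltage minus access voltage reaches −0.6 V against Ag/AgCl. Your limit is current × phase width / geometric area. Minimum area is 20 nC divided by that limit, and diameter is 2√(area/π). Add margin, and verify polarisation in the eye.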